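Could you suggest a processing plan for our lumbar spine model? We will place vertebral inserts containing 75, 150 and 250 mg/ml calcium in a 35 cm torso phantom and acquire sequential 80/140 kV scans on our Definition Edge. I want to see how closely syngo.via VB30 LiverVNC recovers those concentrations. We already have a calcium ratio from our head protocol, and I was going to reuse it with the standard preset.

That preset would lose roughly a fifth of your calcium and leave a residue in the virtual non-calcium images, because its iodine beam-hardening correction overcorrects calcium in a torso. Turn the correction off first.

Then replace the head ratio. Scan calcium standards in your torso phantom at 80/140 kV, plot the 80 kV HU against the 140 kV HU, and enter the slope, which should be near 1.57. Keep the correction off, or size gets counted twice. Process all three vertebral inserts with those settings.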